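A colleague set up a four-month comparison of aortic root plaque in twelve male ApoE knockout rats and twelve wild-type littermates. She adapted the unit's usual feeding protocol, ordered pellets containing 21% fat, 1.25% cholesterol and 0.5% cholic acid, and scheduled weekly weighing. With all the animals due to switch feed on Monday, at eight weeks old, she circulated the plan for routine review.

Monday's switch should be canceled. This Paigen recipe could kill all her knockouts within a fortnight, apparently from lung edema, while their littermates carry on for months. Death comes too suddenly for weighing to help. She should stay with chow or, if its mild lesions are insufficient, first try a less aggressive diet in a few knockouts. That survival pilot needs at least four weeks, twice-daily breathing checks and euthanasia for respiratory distress. Other groups' results vary, so she must verify what her own line tolerates.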